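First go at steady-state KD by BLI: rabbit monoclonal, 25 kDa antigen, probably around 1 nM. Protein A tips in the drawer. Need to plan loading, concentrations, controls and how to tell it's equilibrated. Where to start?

Start with a two-hour pilot at 0, 1 and 30 nM antigen to see how long equilibration takes. Your protein A tips capture rabbit IgG well.

- Load to about 1 nm using 2 to 5 µg/mL antibody, then baseline for 10 minutes in PBS with 0.1% BSA and 0.02% Tween 20.
- Run seven 2.5-fold dilutions from 30 nM.
- Subtract a loaded tip in buffer, and check 30 nM antigen against irrelevant rabbit IgG.
- Some antibodies leave protein A faster once antigen binds, creating false plateaus despite referencing. Yours may not, but if the raw 30 nM trace eventually falls faster than the reference, couple covalently to amine-reactive tips.
- Then call it equilibrated when even the lowest curves plateau and the fitted KD stops shifting with time. Reaching 95% takes 3/(kon × C + koff), probably an hour or more.

If that exceeds about two hours, use a global kinetic fit, since drift and evaporation interfere. Repeat at half the loading, because antigen depletion can inflate the KD.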